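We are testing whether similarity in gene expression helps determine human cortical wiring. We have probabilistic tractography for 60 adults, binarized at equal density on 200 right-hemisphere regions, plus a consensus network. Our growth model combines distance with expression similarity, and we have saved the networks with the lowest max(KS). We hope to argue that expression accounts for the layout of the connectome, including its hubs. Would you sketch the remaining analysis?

Your priority is to measure long-range accuracy directly. A low max(KS) mostly rewards short-range structure, probably because short edges form the triangles behind clustering. Misplaced long edges cost less, even though they do more to change which regions are hubs.

1. Learn what the score detects in your consensus network. Progressively replace edges with absent ones of similar length, moving each only once. Do this shortest-first, longest-first and in random order, averaging about 30 runs each. Track the KS components for degree, clustering, betweenness and edge length, plus nodal degree correlation. Evidence for the size of the imbalance is narrow, so rely on your own curves.

2. Test placement in every saved network, which is the decisive step. For edges below 30 mm, from 30 to 90 mm and above 90 mm, report recovery (shared edges divided by empirical edges) and the fraction of generated edges that are false. Add the degree rank correlation. Be prepared to recover half or more of the short edges and almost none of the long ones.

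3. Fit two controls, one using distance alone and one replacing expression with spatially smoothed random maps. If random maps score equally well, the fit does not establish a role for genes.

4. Compare pairs of your adults at the model's parcellation and density. Expect very roughly 0.1 for max(KS) and 0.7 for degree correlation, with both higher on coarser atlases. Require the model to reach your observed range on both.

5. Examine the rule itself. Within each 10 mm distance window, take the most probable quarter of candidate edges and compare the fraction that exist with the window's connection density. If this is near chance beyond about 60 mm, revise the rule. Reranking the saved networks with another score is unlikely to rescue the hubs.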